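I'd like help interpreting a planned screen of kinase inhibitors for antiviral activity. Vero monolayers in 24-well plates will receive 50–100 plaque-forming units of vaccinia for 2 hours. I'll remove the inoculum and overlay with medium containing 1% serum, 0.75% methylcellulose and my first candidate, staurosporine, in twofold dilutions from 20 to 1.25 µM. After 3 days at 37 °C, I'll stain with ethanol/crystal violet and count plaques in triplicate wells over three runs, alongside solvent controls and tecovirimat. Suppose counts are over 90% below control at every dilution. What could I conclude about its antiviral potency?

A plaque is a hole in a living monolayer, so the count reflects antiviral activity only if the surrounding cells survive. Staurosporine inhibits many kinases at nanomolar concentrations and is routinely used at around 1 µM to induce apoptosis within hours. Here even the lowest dose exceeds that, and exposure lasts three days in just 1% serum. Toxicity would have to be slight for the counts to be interpretable, but extensive death and detachment are expected at every dilution.

The treated wells will probably stain faintly or be bare, leaving no lawn in which plaques could appear. Solvent and tecovirimat controls cannot reveal the compound's toxicity. Real inhibition of kinases needed by the virus is possible, but would be indistinguishable from loss of the host cells.

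No antiviral potency could therefore be inferred, including an EC50 below 1.25 µM. The likeliest reading is cytotoxicity, and wells without intact monolayers should be recorded as unscorable. The assay should be repeated from roughly 0.1 nM to 1 µM, alongside uninfected wells given the same overlay, serum and three-day exposure, assessed by staining and a viability assay. Only plaque reduction well below the CC50, ideally with a selectivity index of ten or more, would support antiviral activity, and staurosporine may well show no such window.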